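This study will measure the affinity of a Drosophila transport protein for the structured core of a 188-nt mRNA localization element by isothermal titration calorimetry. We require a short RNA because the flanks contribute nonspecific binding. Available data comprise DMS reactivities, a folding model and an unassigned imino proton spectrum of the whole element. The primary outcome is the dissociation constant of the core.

Because misfolding would confound affinity, imino spectra will determine the titration construct. Modelled boundaries can omit essential terminal nucleotides. We will shorten both ends in 10-nt increments, then asymmetrically, proceeding beyond failed constructs because deeper cuts can restore native pairing. Intervals where the spectrum changes will be sampled at every nucleotide with one end fixed, even between two failures. Calorimetry will use the shortest RNA retaining all core peaks and gaining none against the full-length reference under identical conditions, subject to NOESY confirmation. Agreement will support, without proving, native tertiary structure.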